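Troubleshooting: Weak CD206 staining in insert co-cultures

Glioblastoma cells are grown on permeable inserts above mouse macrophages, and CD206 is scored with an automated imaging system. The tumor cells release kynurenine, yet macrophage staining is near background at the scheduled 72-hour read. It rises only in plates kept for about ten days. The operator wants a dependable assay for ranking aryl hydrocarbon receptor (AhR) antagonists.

Likely cause: The pathway may be split between the compartments. Tumor cells make kynurenine from tryptophan, and macrophages slowly convert it to quinolinate, the probable inducer of CD206. Early imaging misses the response, but simply extending the assay could leave you ranking drugs against the wrong target.

Remedy: Work through these checks, giving the third the most weight.

1. In macrophages without inserts, compare vehicle with kynurenine, quinolinate and the later product NAD+, each at 20 µM. Image around days 3, 6 and 10. Expect quinolinate to act before kynurenine, and NAD+ to do little.
2. Culture each cell type alone with isotope-labeled tryptophan or kynurenine, and analyze cells and medium by mass spectrometry. Transfer tumor-conditioned medium to macrophages to see whether they finish the conversion. Schedule imaging according to when quinolinate accumulates.
3. Apply vehicle, kynurenine and quinolinate to normal and kynureninase-knockout macrophages, and confirm that the knockout lowers quinolinate. Conversion is required if the knockout cells ignore kynurenine but still respond to quinolinate. The kynurenine 3-monooxygenase inhibitor UPF648 is an alternative, although in shared medium it reaches both cell types.
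4. Check that brighter staining comes with suppression of CD8 T-cell proliferation. Begin near five T cells per macrophage, aiming for minimal suppression by controls.
5. Examine quinolinate's signaling. An NMDA receptor agonist should mimic it and add little on top, while antagonists or knockdown should abolish the response. Look for Foxo1 phosphorylation and loss, and test dependence on PPARγ.

Limits: This signaling route remains a proposal until tested in your plates, and the receptor evidence is mainly from drugs. The timing comes largely from GM-CSF-derived mouse macrophages, and an AhR contribution has not been excluded. If quinolinate never appears, or staining persists under a confirmed block, investigate direct signaling or another metabolic branch.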